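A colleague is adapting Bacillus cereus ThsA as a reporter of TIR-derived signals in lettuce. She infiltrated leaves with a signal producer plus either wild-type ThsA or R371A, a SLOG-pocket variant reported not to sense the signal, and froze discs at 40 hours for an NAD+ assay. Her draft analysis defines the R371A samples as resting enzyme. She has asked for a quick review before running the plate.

R371A cannot yet stand for resting enzyme. The SLOG domain appears to restrain the NADase as well as sense signal, and in Nicotiana benthamiana this mutant drains NAD+ and kills tissue unaided. Lettuce may differ, so test it there. Express R371A and wild type separately without producer, beside empty vector and catalytically dead N112A. Compare NAD+ at 40 hours at similar protein levels, and score death on days five to six. Greater depletion than wild type indicates autoactivity. Define resting activity with wild-type ThsA plus a catalytically dead producer.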